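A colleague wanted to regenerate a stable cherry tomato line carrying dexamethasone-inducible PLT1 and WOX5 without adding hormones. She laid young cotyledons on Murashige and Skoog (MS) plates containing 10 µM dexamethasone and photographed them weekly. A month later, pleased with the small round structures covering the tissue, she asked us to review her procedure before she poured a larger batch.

She should change how she delivers the inducer. On this medium, tomato explants make masses of embryo-like structures that arrest at the globular stage. Inducing one small patch gives fewer embryos, but these can become plants.

To do this, she should pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride. The resulting beads need over an hour in liquid MS with vitamins, 20 g/l sucrose and 0.5 g/l MES at pH 5.8, followed by a soak in that medium with 10 µM dexamethasone. She should then place a bead on the upper surface of each fresh cotyledon, on plates free of hormones and dexamethasone. Two hours of loading and one bead, left until embryos appear, are starting guesses.

Embryos should appear at about four weeks. Once cotyledonary, they go onto inducer-free medium, giving shoots roughly eleven weeks after induction.

The evidence is qualitative, so she should include solvent-only beads and a few of her original plates, and count cotyledonary embryos and rooted plants per explant. Counting round structures would reward the treatment that fails.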